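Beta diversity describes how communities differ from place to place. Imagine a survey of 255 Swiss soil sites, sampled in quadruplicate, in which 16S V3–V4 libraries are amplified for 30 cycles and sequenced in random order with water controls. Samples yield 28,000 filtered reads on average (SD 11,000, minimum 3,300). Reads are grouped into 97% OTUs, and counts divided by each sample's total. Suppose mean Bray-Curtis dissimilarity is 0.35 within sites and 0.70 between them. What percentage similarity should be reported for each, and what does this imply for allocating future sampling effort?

Bray-Curtis similarity is one minus dissimilarity, so the conversion is simple, but I want to know how much of the dissimilarity could come from sequencing depth. Dividing by totals removes differences in library size, yet shallow samples still miss rare OTUs and estimate proportions less precisely.

Bray-Curtis is weighted by abundance. At 28,000 reads, an OTU at 1% gives 280 reads and one at 0.1% gives 28. Even at 3,300 reads they give about 33 and 3. For soil with a few thousand OTUs, I would roughly estimate that counting noise alone produces a dissimilarity of 0.10 to 0.15 between typical libraries, and perhaps 0.2 to 0.3 when the shallowest is involved. That minimum lies more than two standard deviations below the mean, so such pairs should be uncommon.

To create the gap of 0.35, depth would have to affect between-site pairs far more than within-site pairs. Both draw on the same libraries, sequenced in random order, and noise tends to inflate similar pairs most. If anything, I expect it to narrow the gap.

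I would report 65% similarity within sites and 30% between sites, meaning shared relative abundance rather than the percentage of OTUs shared. The within-site figure includes technical noise as well as real patchiness. Because another site adds much more new information than another replicate, future effort to describe Swiss soil diversity should favour more sites, keeping modest replication or pooling cores where local variation is not the question.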